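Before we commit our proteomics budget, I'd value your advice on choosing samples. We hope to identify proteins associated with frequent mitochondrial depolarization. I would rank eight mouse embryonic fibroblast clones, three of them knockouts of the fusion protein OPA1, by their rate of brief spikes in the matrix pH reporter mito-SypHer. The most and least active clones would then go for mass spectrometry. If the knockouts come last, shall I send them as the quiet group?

Hold the samples until you have ranked them by membrane potential events. OPA1 knockout in these fibroblasts suppresses nearly every detectable pH spike with little change in depolarization frequency, so your protein differences could be unrelated to that frequency. Other labs' findings are mixed, so measure all eight clones yourself. Record the potential dye TMRM (20 nM) simultaneously with SypHer, count abrupt, reversible TMRM losses independently, and report what fraction coincide with a spike. Choose the proteomics groups by TMRM events per cell per minute.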